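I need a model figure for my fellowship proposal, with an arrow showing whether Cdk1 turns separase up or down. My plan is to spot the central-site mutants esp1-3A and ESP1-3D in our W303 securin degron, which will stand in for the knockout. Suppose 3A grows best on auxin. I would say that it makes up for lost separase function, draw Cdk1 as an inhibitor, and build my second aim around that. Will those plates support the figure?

A quick reading would probably put the wrong sign on my arrow, and the second aim would inherit it. At 25°C, securin-depleted W303 cells suffer from excess separase activity, so rescue by 3A suggests a weaker enzyme. Nor can the degron stand in for the knockout, where both alleles are harmful.

I need a known increase in separase to orient the plates. I'll grow PDS1-AID OsTIR1 cells under selection with centromeric wild-type ESP1 or empty vector, then spot ten-fold dilutions at 25°C with and without 500 µM indole-3-acetic acid. Each mutant gets compared with wild-type ESP1 in that background.

Should extra ESP1 help, the cells probably lack separase and I must rethink. Should it do nothing, the plates give me no arrow. Growth can't distinguish activity from localization or binding, so the aim needs a direct cleavage assay anyway.

If extra ESP1 hurts only on auxin, 3A helps and 3D hurts, I'll draw Cdk1 as a probable activator and write the aim to test that.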